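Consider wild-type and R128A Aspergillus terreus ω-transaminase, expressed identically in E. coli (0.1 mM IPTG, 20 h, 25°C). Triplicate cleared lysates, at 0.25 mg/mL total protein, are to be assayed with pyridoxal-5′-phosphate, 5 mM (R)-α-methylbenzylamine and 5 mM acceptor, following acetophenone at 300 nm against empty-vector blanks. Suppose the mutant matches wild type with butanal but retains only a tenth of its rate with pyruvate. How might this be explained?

I'll follow the signal from the enzyme onwards. Some mutant protein could misfold and be left in the pellet, so equal total protein need not mean equal enzyme. But that would lower both rates together, and the same lysate is normal with butanal. It cannot produce a tenfold change in acceptor preference.

Next, the amine converts bound pyridoxal phosphate to pyridoxamine phosphate and releases acetophenone. That step is common to both assays, and continued turnover requires the acceptor to take the amino group. Could host enzymes consume pyruvate or reduce acetophenone? With little NAD(P)H in dilute lysate, losses should be small and similar for both variants. Butanal could evaporate or form an imine with the amine, but that also affects both, and the empty-vector blank covers background absorbance changes.

That leaves acceptor recognition. I would explain the result by Arg128 pairing with pyruvate's carboxylate, binding and orienting it for amination to D-alanine. Alanine cannot make that contact, while uncharged butanal does not need it, so the mutant retains its catalytic machinery but handles the keto acid poorly. Rates at 5 mM alone do not separate weaker binding from slower turnover, though a pyruvate titration would show whether higher concentrations restore activity.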